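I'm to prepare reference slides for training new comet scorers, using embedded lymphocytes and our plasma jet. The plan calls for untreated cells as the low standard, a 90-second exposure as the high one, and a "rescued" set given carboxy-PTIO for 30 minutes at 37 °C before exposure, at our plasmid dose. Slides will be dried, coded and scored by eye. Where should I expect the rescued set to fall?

The label assumes that something protective in a tube will be benign in a cell. But an isolated molecule can't reveal injury that depends on being alive, and an antidote that causes such injury sets a floor under the readout, however well it blocks its target.

So my rescued slides could land much nearer the high standard than the low one. I might then mark trainees wrong for scoring correctly, or teach them that scavenging nitric oxide does nothing against plasma.

Carboxy-PTIO can bring lymphocytes to about 60% visually scored damage through this incubation alone, with plasma adding nothing. Nobody has established why, and it looks harmless or even protective in other laboratories' cell systems. I can't put either outcome in the answer key without checking.

Before making the batch, I'll run a pilot with scavenger-treated slides that never go under the jet, matching the cells, agarose, dose and incubation. Solvent, buffer and positive-control slides will go alongside. If scavenger alone matches buffer, I can see whether exposure gives a real rescue. If it scores higher beyond replicate variation, I'll try less compound or less time and recheck plasmid protection. Failing that, I'll put pyruvate through the same screen and keep the exposure short, since its protection fades with longer treatment.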